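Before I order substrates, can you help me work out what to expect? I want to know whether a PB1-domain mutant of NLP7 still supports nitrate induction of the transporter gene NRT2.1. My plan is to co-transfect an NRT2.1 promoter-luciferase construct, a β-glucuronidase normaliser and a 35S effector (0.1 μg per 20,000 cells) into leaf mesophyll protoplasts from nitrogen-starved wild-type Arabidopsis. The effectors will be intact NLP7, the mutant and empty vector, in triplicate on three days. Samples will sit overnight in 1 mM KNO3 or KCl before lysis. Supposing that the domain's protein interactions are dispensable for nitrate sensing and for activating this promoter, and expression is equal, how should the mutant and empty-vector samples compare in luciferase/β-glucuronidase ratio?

If the PB1 interactions are dispensable, the mutant still senses nitrate, accumulates in the nucleus and activates the NRT2.1 promoter. At equal expression, it should add as much activity as intact NLP7.

Could the protoplasts' own NLP7 and NLP6 make the mutant look active? They will give some nitrate induction in every sample, but the empty vector measures that contribution, so activity above it depends on the added effector. To erase the difference, the native proteins would have to saturate the reporter already. That is unlikely with many promoter copies per transfected cell, and your intact NLP7 samples will show the available headroom. Compare the ratios themselves within each day, because an effector can also raise the KCl baseline, which makes fold induction understate its activity.

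In KNO3, expect the mutant's luciferase/β-glucuronidase ratio to be clearly higher than the empty vector's and about equal to intact NLP7's. In KCl, both ratios should be lower, with the mutant at or somewhat above the empty vector.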